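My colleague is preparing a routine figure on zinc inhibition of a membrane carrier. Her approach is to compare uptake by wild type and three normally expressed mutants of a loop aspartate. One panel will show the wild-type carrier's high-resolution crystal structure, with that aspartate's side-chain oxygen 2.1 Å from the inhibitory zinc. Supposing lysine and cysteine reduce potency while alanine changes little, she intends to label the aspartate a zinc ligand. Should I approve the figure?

Curves like these arise from measuring transport at increasing zinc concentrations, subtracting nonspecific uptake and scaling to the zinc-free value. They show how a substitution changes inhibition, which is an indirect guide to where the metal sits.

That becomes a problem when lysine and cysteine shifts are the only support for a modelled contact. In the dopamine transporter in cultured cells, those replacements lower zinc potency severalfold at a position where alanine is silent and contact is unlikely. Results differ between labs, which is why the deciding check is the distance in a zinc-bound experimental structure.

Her figure already contains that measurement. An oxygen 2.1 Å from the inhibitory zinc is within the roughly 2–2.5 Å range for direct coordination, and it comes from the wild-type protein itself. The assignment therefore holds however lysine and cysteine produce their effects. A quiet alanine mutant is compatible with it, because some proteins bind zinc without one of their usual ligands.

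Approve the figure with the aspartate labelled as a ligand.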